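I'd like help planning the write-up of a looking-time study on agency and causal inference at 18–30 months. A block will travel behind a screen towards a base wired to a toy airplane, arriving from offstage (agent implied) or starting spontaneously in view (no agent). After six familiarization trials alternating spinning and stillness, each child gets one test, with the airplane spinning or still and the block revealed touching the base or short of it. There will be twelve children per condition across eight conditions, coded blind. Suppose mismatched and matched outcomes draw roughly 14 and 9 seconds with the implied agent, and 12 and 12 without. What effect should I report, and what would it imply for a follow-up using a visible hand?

Report the agency-by-match interaction: mismatches draw about five extra seconds with an implied agent and none without. Give its confidence interval from the full three-factor analysis. If reliable, it predicts that a visible hand will also produce longer looking at mismatches, meaning spinning despite a gap or stillness despite contact.

Might the self-starting block simply bewilder the children? They will have seen it start six times before the test, and that oddity is shared by its matched and mismatched outcomes. To hide a five-second preference, it would most plausibly have to push looking to a ceiling or make children disengage. Twelve seconds, lying between the other means, suggests neither, so the interaction remains your finding.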